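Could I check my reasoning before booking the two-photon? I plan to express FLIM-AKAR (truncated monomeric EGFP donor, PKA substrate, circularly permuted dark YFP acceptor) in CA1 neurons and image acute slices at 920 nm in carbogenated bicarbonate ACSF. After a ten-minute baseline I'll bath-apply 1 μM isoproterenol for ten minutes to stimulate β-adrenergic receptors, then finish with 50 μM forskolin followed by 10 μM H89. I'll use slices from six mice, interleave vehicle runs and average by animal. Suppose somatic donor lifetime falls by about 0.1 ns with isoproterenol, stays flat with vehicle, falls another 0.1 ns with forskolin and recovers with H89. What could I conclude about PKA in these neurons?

Your vehicle runs account for time, illumination and perfusion, but they cannot cancel anything that the drugs themselves do to the cell. Intracellular pH is the obvious candidate. The YFP acceptor's absorbance is pH-sensitive even though it is dark, so alkalinisation could increase FRET and shorten donor lifetime without phosphorylation.

To explain your result, though, pH would have to produce a 0.2 ns fall, a large share of this sensor's working range. That would probably take several tenths of a pH unit or more, whereas I would roughly expect a tenth or less from these treatments in bicarbonate-buffered slices. The acidification that usually accompanies neuronal activity would weaken acceptor absorption and tend to oppose your signal. The shift would also have to appear with both drugs and reverse with H89. A non-phosphorylatable sensor could measure any small residual, but your conclusion needn't wait for one.

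H89 is also imperfectly selective at 10 μM, inhibiting other kinases and antagonising β-receptors. Receptor blockade cannot explain reversal of the forskolin response, however, because forskolin acts directly on adenylyl cyclase. Another kinase would have to respond to both cAMP-raising treatments and phosphorylate a PKA substrate sequence, which is far less likely than PKA doing so.

You could therefore conclude that β-adrenergic stimulation increases net PKA substrate phosphorylation in CA1 somata, that forskolin drives it further, and that the signal is reversed by kinase inhibition. The isoproterenol response is about half the total change reached after forskolin, so it had not saturated the sensor. That does not mean half the PKA was active, since the sensor reports the balance of kinase and phosphatase activity, and bath application does not establish that the receptors are on the imaged cell. Your reasoning holds, and I would book the microscope.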